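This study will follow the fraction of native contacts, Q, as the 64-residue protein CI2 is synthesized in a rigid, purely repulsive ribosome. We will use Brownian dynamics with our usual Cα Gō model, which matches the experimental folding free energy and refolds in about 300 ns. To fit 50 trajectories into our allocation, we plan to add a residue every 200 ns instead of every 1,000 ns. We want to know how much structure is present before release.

The growth schedule matters to this analysis because a Gō chain extended too quickly inside a rigid tunnel shows artificially high Q, which can be misread as cotranslational structure. For this model, the excess is expected at around 10 ns per residue.

Our interval of 200 ns is twenty times longer than that. With this protein, these dynamics and this kind of ribosome, mean Q during synthesis is essentially unchanged between 100 and 1,000 ns per residue. Both schedules lie within that range. A different setup, or an interval below 100 ns, would call for comparison with tenfold slower runs, but this plan involves neither.

We will therefore run all 50 trajectories at 200 ns per residue, which takes about 13 µs of growth each. We will average Q at each chain length within each trajectory, then plot the mean and standard error across trajectories. Frames after release will be analyzed separately. We will interpret the profile as it stands, with no additional runs at the old interval.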